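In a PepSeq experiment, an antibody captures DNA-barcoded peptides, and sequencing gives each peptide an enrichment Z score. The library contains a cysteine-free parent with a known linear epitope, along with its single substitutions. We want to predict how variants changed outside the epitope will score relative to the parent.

Most people first predict no change, or a gain from cysteine-linked dimers. But counts reflect recovery of whole molecules, so write variant Z = parent Z × context factor × amino acid factor. Context moves scores substantially either way. Only cysteine's factor consistently departs from one, and it falls below one, even far from the epitope. Pooling flanking positions damps context, so median(cysteine-variant Z / parent Z) estimates that factor. Predict losses for cysteine and scatter for the rest. Evidence is limited and the mechanism untested, so check this ratio yourself.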